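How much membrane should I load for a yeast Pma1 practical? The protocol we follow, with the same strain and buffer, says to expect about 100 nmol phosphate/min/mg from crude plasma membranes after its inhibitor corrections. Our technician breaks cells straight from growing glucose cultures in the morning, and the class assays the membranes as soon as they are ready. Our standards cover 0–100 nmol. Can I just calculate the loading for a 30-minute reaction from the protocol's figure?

The usual approach is to multiply the quoted activity by protein and time, and its weakness is that it ignores activity lost in handling. That matters when cells go without glucose, which costs about 80% of Pma1 activity, or when membranes are stored frozen, which costs about half even with glycerol. After both, the pump can be undetectable, and whatever vanadate still inhibits may be wholly oligomycin-sensitive background. The remedy then is to make fresh membranes and subtract that background.

Your cells come straight from glucose and the membranes go straight into the assay, so neither loss applies. Go ahead and plan from the protocol's figure.

Phosphate in nmol equals specific activity × mg protein × minutes. Loading 10 µg gives 100 × 0.010 × 30 = 30 nmol from Pma1. That sits comfortably within your standards and leaves room for phosphate released by other enzymes. Have the students load 10 µg per well, run replicates and apply the protocol's inhibitor corrections as written.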